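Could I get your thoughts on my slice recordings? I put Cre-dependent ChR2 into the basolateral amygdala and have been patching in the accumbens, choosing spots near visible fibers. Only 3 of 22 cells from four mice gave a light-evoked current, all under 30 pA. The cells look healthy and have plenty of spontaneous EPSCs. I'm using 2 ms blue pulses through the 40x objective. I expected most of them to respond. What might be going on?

My best bet is that too few accumbens-projecting neurons express ChR2, either because your Cre line labels few of them or because expression is weak. Check the injection sites for placement and labeled somata, and allow six to eight weeks for terminal expression. Patch in the densest terminal field, often medial shell, since isolated fibers may just be passing through.

Insufficient light is next, and quickest to test. Measure power under the objective, aim for roughly 5 to 10 mW/mm², open the field stop, and try 5 ms pulses. Then patch a labeled amygdala neuron. A large photocurrent with reliable spiking points to a sparse projection, while a small one implicates expression or illumination.

If those check out, inject CaMKII-ChR2 as a positive control. Strong responses would suggest your Cre population simply provides little input there.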